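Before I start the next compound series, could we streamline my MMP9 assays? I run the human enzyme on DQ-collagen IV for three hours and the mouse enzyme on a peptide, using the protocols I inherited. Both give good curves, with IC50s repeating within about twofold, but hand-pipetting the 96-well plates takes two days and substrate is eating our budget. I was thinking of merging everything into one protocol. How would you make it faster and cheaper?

I would run both enzymes on the peptide you already use for mouse MMP9, in 384-well plates. Human MMP9 cleaves the standard MMP peptides well, and they are usually much cheaper per well. Avoid merging onto DQ-collagen IV. It is slower, and active mouse MMP9 at around 1 nM may not detectably digest this human collagen, leaving no signal to inhibit.

Start with 20 µl in black low-binding plates, using 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35. Use 5 to 10 µM peptide, at or below Km, and titrate each enzyme separately from about 0.05 to 2 nM to keep turnover under 10%. Preincubate with compound for 30 minutes, add substrate, spin briefly and read initial rates for 20 to 30 minutes. Keep each enzyme's existing activation procedure, and freeze single-use aliquots once you have checked that activity survives thawing.

Make one ten-point, threefold dilution series per compound and use it for both species, in duplicate, with DMSO constant at 1% or less. That fits 16 curves per plate with room for vehicle, no-enzyme and reference inhibitor controls. An electronic 16-channel pipette should bring the work within a day. If your reader cannot handle 384 wells, half-area 96-well plates at 40 to 50 µl are a good alternative.

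Before switching, run 8 to 10 previous compounds spanning your potency range in the old and new formats. Look for Z′ above 0.5, similar ranking and your usual twofold repeatability. Check for compound fluorescence or quenching, which is more troublesome with UV-excited peptides, and use a tight-binding fit if IC50s approach the enzyme concentration.

Keep the collagen assay for confirming leads against the human enzyme. If your series targets exosites or the fibronectin repeats, a short peptide may miss the inhibition. In that case, try DQ-gelatin, which both enzymes cleave, as the common substrate, validating it against your collagen results in the same way.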